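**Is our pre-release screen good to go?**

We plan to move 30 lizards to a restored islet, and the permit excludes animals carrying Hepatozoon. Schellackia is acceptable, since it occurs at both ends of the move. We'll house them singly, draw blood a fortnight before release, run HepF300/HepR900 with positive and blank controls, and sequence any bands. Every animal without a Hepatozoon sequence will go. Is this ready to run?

**Best answer**

Your release rule assumes that whatever is in a mixed sample will survive one recognition step. But these steps have preferences, and a poorly recovered member can disappear even when plentiful. People selecting RNA switches can lose their best candidate because its fold hides the stretch needed to attach it to the capture strand. For you, the lost member could be the very parasite that the permit excludes, and a carrier would be released. A pure positive control wouldn't expose this, because it has no competitor.

So the plan needs a change. HepF300/HepR900 were designed for Hepatozoon, but when an eimeriorinid such as Schellackia is also present they preferentially amplify that, and the trace can be flawless. Hold back every lizard with a Schellackia read as unresolved. Test it with hemogregarine-specific HEMO primers or melt-curve qPCR, allowing time for this before release day. Gamonts on a smear are enough to withhold an animal, but clearing it takes a negative independent molecular result. Check lizards with no band by qPCR too, since conventional PCR also misses light infections.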